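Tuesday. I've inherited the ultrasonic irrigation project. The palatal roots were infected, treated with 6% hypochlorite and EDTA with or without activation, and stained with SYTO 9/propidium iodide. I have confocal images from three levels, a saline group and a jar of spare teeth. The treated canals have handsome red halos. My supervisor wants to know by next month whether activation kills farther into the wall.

A halo like this can form in two ways. Propidium iodide enters bacteria with damaged membranes, but it also seems to lodge in dentin eroded by hypochlorite and EDTA. Both signals would weaken away from the canal, so my red/total ratios could overstate killing. Saline causes no such erosion and won't settle it.

First I'll check whether hypochlorite touched these teeth during preparation. If so, I need new specimens, because the damage won't wash out. I'll prepare the spares using only saline, briefly sonicated 17% EDTA and ultrapure water.

Some will stay uninfected and get each full treatment, with the same imaging settings, depths and levels. Only one group has described this staining, so I want to see it myself. Zoomed in, I'll reject intertubular glow and tubule rings, and make sure those roots score next to no killing.

Then I can compare killed area minus lumen at each level, alongside the share of evaluable sectors, from 16, with green survivors in the reached zone. Both are exploratory. If I can't tell cells from matrix, I'll say so and culture fresh roots.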